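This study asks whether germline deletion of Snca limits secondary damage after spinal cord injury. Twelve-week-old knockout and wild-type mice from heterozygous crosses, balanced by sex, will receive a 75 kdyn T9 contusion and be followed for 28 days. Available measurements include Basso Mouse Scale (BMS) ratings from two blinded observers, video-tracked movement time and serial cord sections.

**Recovery.** Curves will use only drug-free scores from baseline and days 1, 3, 7, 14, 21 and 28. They will not determine neuroprotection, because normally active knockouts can score about two points worse despite greater axon sparing, probably through weak dopaminergic drive.

**Main functional test.** On days 7 and 14, the same observers will score both genotypes before and 15 minutes after randomly assigned vehicle or SKF-81297 (1 mg/kg intraperitoneally), a D1/D5 agonist that bypasses dopamine release. We will model post-minus-pre BMS, accounting for repeated measurements, and test the genotype-by-treatment interaction. We will also report plantar stepping (BMS of at least 4) and 10-minute movement time with and without drug.

**Interpretation.** Transient knockout-only improvement without increased movement will support weak drive to surviving circuits, without establishing dopamine deficiency. Equal improvement will suggest nonspecific facilitation, and no response will be inconclusive. Since prior evidence is slight, we will also compare animals with similar starting scores where possible.

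**Neuroprotection.** Axons and neurons will be counted to about 600 µm from the epicentre and analysed by sex.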